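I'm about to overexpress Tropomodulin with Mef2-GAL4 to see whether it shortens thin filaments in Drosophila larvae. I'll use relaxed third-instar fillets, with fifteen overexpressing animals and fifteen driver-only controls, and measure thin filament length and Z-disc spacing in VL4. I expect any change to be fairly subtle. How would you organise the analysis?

Record each fibre's full length as well. Sarcomere length in these muscles rises with body size, very likely among third instars too, so smaller larvae could mimic part of your phenotype. The picture is mixed across labs, and thin filaments need their own check.

Make about 20 identically handled fillets from small, medium and large control third instars. Plot each of your two measurements against VL4 length, and multiply each slope by the genotypes' difference in mean fibre length.

If either product is appreciable beside your expected change, compare fibres within a shared interval, such as 400–500 µm, and verify that the product becomes small there. If overexpression itself alters fibre length, first try that length as a covariate. Use age-matched, non-Tubby animals throughout.

Is this certain to remove the influence of size? No. The interval is workable but hasn't been shown to be best, and the unproven covariate correction can mask real shortening if shorter sarcomeres make the fibres shorter. So, unless both products are safely negligible, match or adjust, and present the uncorrected values alongside.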